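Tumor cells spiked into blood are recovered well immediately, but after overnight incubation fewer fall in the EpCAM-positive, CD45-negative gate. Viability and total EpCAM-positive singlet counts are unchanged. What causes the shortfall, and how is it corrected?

The tumor cells have most likely become CD45-positive and moved out of the gate. Since viability and total EpCAM-positive singlet counts are unchanged, death and EpCAM loss don't explain the shortfall. Within hours, tumor cells can acquire CD45 from leukocyte vesicles or through membrane transfer on contact (trogocytosis). Tightly attached leukocytes can do the same and sometimes pass a singlet gate. Increased nonspecific antibody binding or autofluorescence is less likely.

To confirm, display all live EpCAM-positive singlets against CD45 at both time points. A dim shift with unchanged scatter suggests acquired membrane, while a separate population with leukocyte-level CD45 and higher DNA content suggests conjugates. Imaging the shifted cells settles it, showing either CD45 patches on a single cell or an attached cell with its own nucleus. Include a CD45 fluorescence-minus-one control on incubated blood to reveal autofluorescence or spillover, and an isotype control for stickiness.

For acquired CD45, exclude leukocytes with CD3, CD14, CD16, CD19, CD20 and CD56 pooled in one channel, omitting any your tumor expresses. Keep CD45 in its own channel, only to subdivide the EpCAM-positive cells, and report both subsets. Tumor cells can also carry CD3, CD14 or CD16, so image lineage-positive, EpCAM-positive events before counting or discarding them. Validate the gates with incubated, prelabeled tumor cells, and check false positives in unspiked blood incubated alongside. Granulocytes can escape the cocktail, so support the gate with a second tumor marker, such as cytokeratin or EGFR, and check morphology.

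For conjugates, wash and stain cold with 2 to 5 mM EDTA, pipette gently, and score the remaining pairs separately. For nonspecific binding, add Fc block and titrate the antibody.

The simplest prevention is to process within about four hours, though some patient CTCs already carry CD45 when drawn. If overnight storage is unavoidable, test a preservative tube, provided you don't need live cells, and compare recovery at 0, 4 and 24 hours. Check any CD45 bead depletion step as well, because it could physically remove these cells. Your existing files can probably be rescued by regating to include CD45-dim cells, bearing in mind that granulocytes are relatively dim too.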